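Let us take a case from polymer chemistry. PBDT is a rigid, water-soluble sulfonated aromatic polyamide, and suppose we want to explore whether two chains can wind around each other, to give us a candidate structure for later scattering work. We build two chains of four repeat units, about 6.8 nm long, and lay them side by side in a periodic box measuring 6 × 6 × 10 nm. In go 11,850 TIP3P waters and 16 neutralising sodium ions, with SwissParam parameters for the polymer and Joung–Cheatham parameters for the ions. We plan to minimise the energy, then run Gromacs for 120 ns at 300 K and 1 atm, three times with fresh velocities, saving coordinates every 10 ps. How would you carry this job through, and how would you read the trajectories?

We can run the job as planned and take any persistent, reproducible winding as our candidate structure. After minimising, we equilibrate for roughly a nanosecond with the chains restrained, first at constant volume and then at constant pressure. We then release them for the three 120 ns runs, using a 2 fs step, constrained bonds to hydrogen and particle-mesh Ewald electrostatics.

Each run gives 12,000 frames. We make the chains whole, confirm that they stay clear of their periodic images, and follow their separation, contacts and cumulative twist about the shared axis. A double helix appears as twist accumulating steadily along the pair and lasting for tens of nanoseconds. Either handedness is acceptable, since PBDT is achiral.

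Could the force field or water model be responsible for the winding? They could shift its pitch and stability, which would matter if we were claiming proof, but we want only a model for scattering to test. Pressure coupling barely changes a box that is almost all water. If the chains wind, we extract the pitch and diameter and calculate the scattering pattern.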